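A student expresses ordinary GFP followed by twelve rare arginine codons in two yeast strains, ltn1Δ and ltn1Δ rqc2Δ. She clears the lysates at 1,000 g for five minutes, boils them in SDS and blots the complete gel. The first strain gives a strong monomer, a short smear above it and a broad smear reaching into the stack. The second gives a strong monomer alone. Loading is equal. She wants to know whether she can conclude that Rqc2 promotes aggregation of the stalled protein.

Question 1. How do such smears arise?

Ribosomes stall at the rare codons, and Rqc2 extends the trapped chains with alanine-threonine (CAT) tails. Tails of varying length produce the short smear. Tailed chains that assemble into SDS-resistant aggregates migrate much more slowly and produce the broad one.

Question 2. Does she need a different carrier protein?

She does not. That need arises in cells with functional Ltn1, where the reporter must lose its lysines to avoid degradation. Lysine-free GFP accumulates poorly and can be tailed without yielding visible aggregates, so lysine-free Protein A ZZ on a ribozyme-cleaved mRNA is preferred there. Both of her strains lack Ltn1, so she can use unmodified GFP, which accumulates well.

Question 3. What should she conclude and do next?

The straightforward reading is right: aggregation of this reporter depends on Rqc2 in the ltn1Δ background. Gentle clearing preserved the aggregates, and the double mutant's strong monomer rules out failed expression. She should repeat the blot with independent cultures and report tailing and aggregation as separate observations.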